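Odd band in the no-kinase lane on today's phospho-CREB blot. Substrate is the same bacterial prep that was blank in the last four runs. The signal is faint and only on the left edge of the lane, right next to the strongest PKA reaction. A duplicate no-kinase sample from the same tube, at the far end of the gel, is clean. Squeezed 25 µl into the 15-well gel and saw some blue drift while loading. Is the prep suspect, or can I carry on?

Carry on. This is almost certainly spillover from the neighbouring PKA reaction. You saw the sample drift, the signal hugs that edge of the lane, and the duplicate from the same tube is clean. Phosphorylated substrate in the prep would give a band across the full width of both lanes.

Next time, load 10 to 15 µl, since 25 µl is at or beyond the capacity of many 15-well mini gels, or use a 10-well gel. Put a lane of sample buffer between the no-kinase control and the strongest reaction. If this blot is meant for a figure, rerun the leftover samples that way.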